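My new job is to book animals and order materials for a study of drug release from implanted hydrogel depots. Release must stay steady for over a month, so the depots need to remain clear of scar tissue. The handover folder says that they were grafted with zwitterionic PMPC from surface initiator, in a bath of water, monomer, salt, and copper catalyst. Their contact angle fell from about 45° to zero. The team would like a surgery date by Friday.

The natural first move is to mark the coating as finished and book the surgeons. But that bath contained no free initiator, and total wetting of a moderately wettable gel suggests overgrowth. A brush micrometres thick can roughen a depot and attract far more fibrosis than bare gel. Our release curves could end up describing diffusion through scar.

Before promising a date, I will run optical profilometry on coated and bare depots with the same settings. If the coated ones are severalfold rougher, the schedule must allow for a new batch.

For that batch I will order 2-hydroxyethyl 2-bromoisobutyrate as a sacrificial initiator and use 50 mM with 500 mM monomer. Conversion multiplied by the ratio of monomer to free initiator estimates chain length, giving about ten units near full conversion. I will release the depots for surgery once they show surface phosphorus and are no rougher than bare gel. I must warn the team that the contact angle will hardly move.

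Support for short brushes comes from one mouse strain, site, and duration, so I will also budget for bare controls and capsule histology.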